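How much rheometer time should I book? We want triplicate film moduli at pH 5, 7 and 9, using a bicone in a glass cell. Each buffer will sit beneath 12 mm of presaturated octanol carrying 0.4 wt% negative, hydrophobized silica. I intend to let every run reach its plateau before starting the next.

Your stopping rule relies on a signal that adds together material in the interface and material against it. Such signals overstate what is incorporated, however often you repeat them. Loose pigment carried along with a photosynthetic complex can likewise distort every replicate spectrum.

Your silica can settle onto an interface that repels it, apparently because water in the octanol causes clumping. You could spend nine runs awaiting a plateau that never comes, and presaturation may only speed the deposit.

Before booking, set up glass vessels with 12 mm of dispersion in dry, partly wet and saturated oil, plus dry oil over each buffer. Follow cloudiness and supernatant concentration for your longest intended run. If water promotes settling, use dried oil and size each booking to end before appreciable deposition. Reserve pendant drop time too, to test adsorption at each pH against particle-free blanks.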